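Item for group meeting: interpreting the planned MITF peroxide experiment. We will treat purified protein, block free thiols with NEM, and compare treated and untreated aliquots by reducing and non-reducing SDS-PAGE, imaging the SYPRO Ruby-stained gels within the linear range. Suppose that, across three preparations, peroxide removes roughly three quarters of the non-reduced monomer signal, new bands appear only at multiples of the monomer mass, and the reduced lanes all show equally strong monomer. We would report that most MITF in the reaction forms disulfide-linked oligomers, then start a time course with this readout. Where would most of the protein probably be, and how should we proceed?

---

Reading monomer loss as oligomer formation requires that signal tracks protein mass and that the missing protein has moved into linked species. My first worry would be oxidized MITF becoming harder to detect. On a western blot, a masked epitope or poor transfer could do that, but you are staining total protein in the gel within the linear range, and SYPRO Ruby should care little about cysteine oxidation.

Could peroxide instead fragment the protein or drive it onto the tube wall? Either should weaken the treated, reduced lane, as would irreversible crosslinks such as dityrosine. Equal monomer recovery makes all of these minor. Disulfides might also form once SDS unfolds the protein, but NEM blocking and the untreated aliquot largely cover that.

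An intramolecular disulfide could shift the monomer out of its usual position. However, that would generally give a new band near the monomer, and you see only multiples. With purified protein, those multiples are also unlikely to be adducts with some other partner.

That leaves material too large to enter the gel. Some could be present, but if it resists SDS and returns to monomer on reduction, it is still most simply explained as disulfide-linked MITF. It would alter the size distribution without overturning your claim.

Given those results in three preparations, I would be fairly confident that most of the protein, roughly three quarters if the control is essentially monomeric, is in disulfide-linked oligomers, probably mainly in the new bands you see. Report that for these reaction conditions and start the time course with the same readout.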